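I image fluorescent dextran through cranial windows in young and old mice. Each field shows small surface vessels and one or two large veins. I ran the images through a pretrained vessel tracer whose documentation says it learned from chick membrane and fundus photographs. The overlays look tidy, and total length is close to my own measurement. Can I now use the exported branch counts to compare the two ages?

**Best answer:** Look inside those large veins first. A model facing unfamiliar widths and textures can draw one vein as a mesh. The tiny links add many junctions and little length, so counts could be as much as tenfold too high despite both of your checks.

Decide whether capillaries count. From each age, crop the widest veins and one patch of fine vessels, and mark the forks yourself with the overlay hidden. Then turn it on and zoom in. Each vein should have one centerline, and each fork one marker. Record loops or cross-links inside veins separately from duplicate markers, traced debris and missed branches.

For each crop, divide the automated count by yours. Also plot manual minus automated against their mean, and repeat both steps for length. A downward slope rules out subtracting a constant.

If false junctions are frequent or differ with age, count by hand, retrain, or use validated length. Otherwise, wider veins could pass for richer branching. The evidence is limited and comes from skinfold chambers, so let your own crops decide.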